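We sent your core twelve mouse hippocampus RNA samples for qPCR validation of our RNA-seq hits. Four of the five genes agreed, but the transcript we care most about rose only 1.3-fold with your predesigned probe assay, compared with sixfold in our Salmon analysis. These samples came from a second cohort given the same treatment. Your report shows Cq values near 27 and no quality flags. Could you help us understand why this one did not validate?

The likeliest explanation is that our assay and your Salmon analysis measured different things. Salmon estimates individual transcripts, whereas predesigned probes often target an exon junction shared by several isoforms. If your transcript made up 6% of the gene's baseline output and rose sixfold while the rest stayed flat, the total would rise just 1.3-fold. A Cq of 27 is comfortably measurable, and our quality flags would not catch this mismatch.

The quickest check needs no bench work. Please send us the transcript ID and annotation version so we can map the assay against it. Then sum the Salmon TPMs, sample by sample, for every isoform the assay detects. If that sum rises about 1.3-fold, the methods agree. The fix is a custom assay across a junction or region unique to your transcript, checked for 90 to 110% efficiency and run on the same twelve samples with no-RT controls.

The next possibility is that Salmon overestimated the change, which happens when isoforms are very similar or control counts are near zero. Look at the individual counts for outliers, and inspect genome-aligned reads in IGV to see whether those unique to your transcript really increase. This is worth doing before ordering anything, since misassigned reads can also leave the summed result at 1.3-fold.

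A real cohort difference comes third. Four agreeing genes suggest the treatment worked, but top hits often shrink on replication, and this one could be sensitive to collection time or dissection. Choroid plexus carryover is a common culprit in hippocampus, so see whether Ttr tracks your transcript in the sequencing data. If any original RNA remains, we can run the specific assay on both cohorts. A large rise in only the first would point to the samples.

Please keep the remaining RNA at −80°C. If the transcript has no unique feature short enough for qPCR, we would use longer RT-PCR across the distinguishing exons or targeted long-read sequencing.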